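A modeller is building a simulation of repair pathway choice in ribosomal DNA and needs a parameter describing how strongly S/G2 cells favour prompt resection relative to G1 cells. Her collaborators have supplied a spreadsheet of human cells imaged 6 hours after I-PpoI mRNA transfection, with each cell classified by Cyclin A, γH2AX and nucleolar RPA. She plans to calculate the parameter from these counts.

For each stage, define F(t) as RPA-positive damaged cells divided by damaged cells. F rises within 2 hours in S/G2, but mainly from about 4 hours in G1. Therefore D(t) = F(S/G2, t) − F(G1, t) grows and then shrinks, and D(6) can approach zero despite a strong initial preference.

She should obtain counts at 0, 1, 2, 4 and 6 hours, confirm comparable cutting and her cells' window, and estimate the parameter from D at 1–2 hours. Late G1 resection needs its own term, possibly reflecting persistent recutting, although these curves cannot establish that mechanism.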